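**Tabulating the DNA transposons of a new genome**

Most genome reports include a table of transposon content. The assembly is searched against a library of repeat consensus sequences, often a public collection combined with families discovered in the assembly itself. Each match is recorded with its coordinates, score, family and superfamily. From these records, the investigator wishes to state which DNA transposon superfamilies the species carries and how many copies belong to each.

Establish what each family is before adding up its matches. A match demonstrates resemblance to a consensus, whereas the superfamily name is merely inherited from the library. One wrong name misassigns the family's entire copy number, however strict the score cutoff. Vertebrate Mutator entries deserve particular scrutiny, although their problems imply no error rate for other superfamilies.

Unless a family's transposase is already verified, translate its consensus in all six frames. Compare the products with trusted transposases from several superfamilies, omitting the entry under examination. Then add candidates to a curated alignment of the DDE catalytic domain. Both aspartates, the glutamate and the neighbouring conserved blocks should line up with those of the claimed superfamily. Resolve alignable but ambiguous cases with a maximum-likelihood tree.

A family lacking a recognisable transposase qualifies only if its termini and target site duplications connect it to a validated one. Tabulate qualifying families and list the remainder separately. Where nothing qualifies, print "none confirmed" with the raw count in a footnote. Absence remains unproven, because ancient or nonautonomous elements may have lost the domain.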